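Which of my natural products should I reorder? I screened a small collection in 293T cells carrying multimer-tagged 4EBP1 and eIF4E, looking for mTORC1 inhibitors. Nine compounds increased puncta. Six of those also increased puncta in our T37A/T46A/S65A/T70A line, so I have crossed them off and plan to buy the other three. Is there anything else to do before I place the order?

**Best answer:** Keep all nine. That mutant can still gain puncta when mTORC1 is inhibited, probably through other phosphorylation sites, so your filter can remove real inhibitors.

For an always-on control, mutate every serine and threonine in 4EBP1 to alanine. A less studied alternative is replacing RAIP, residues 13–16, with alanines. Experience varies among labs, so try your old and new controls with vehicle and Torin1 at matched expression, using a dose that works on wild type. Require equally high puncta in both conditions. Then judge your compounds by endogenous phospho-S6K and phospho-4EBP1 blots.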